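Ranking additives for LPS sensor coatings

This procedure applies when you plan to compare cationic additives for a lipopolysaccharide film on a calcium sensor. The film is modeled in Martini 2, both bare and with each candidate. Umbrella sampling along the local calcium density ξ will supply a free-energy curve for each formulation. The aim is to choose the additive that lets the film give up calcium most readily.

Curvature alone may mislead. Martini 2 Ra-LPS/POPE freezes on losing calcium, and does so more readily with colistin. This likely explains why colistin stiffens that profile, while one colistin mildly softens its differently parameterized atomistic counterpart. Our coatings are different materials, so check whether they freeze too.

1. Simulate the bare film without bias, to establish normal mobility.
2. Plot the mean lipid A phosphate RMSF, √⟨|x − ⟨x⟩|²⟩, against ξ for all windows and formulations, because overlap and convergence tests do not establish physical state.
3. Map headgroup water over matching intervals in fitted and low-RMSF windows, since immobilized beads show up as sharp spots.
4. Fit F = k(ξ − ξ₀)² + c near each minimum. Where all fitted windows keep normal mobility, the stiffnesses k are comparable within the model.
5. Record comparisons containing frozen windows as confounded, because they mix the additive's effect with a change of state. Try a refit over a shared mobile range, should one exist.
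6. Repeat the bare film and the leading candidate in another force field, since the direction may depend on the model. Recommend the additive only when both agree.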